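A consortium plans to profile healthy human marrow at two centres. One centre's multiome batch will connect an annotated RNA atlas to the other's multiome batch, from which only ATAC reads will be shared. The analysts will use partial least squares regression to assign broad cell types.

**Which ATAC input should they expect to work better?**
Gene activity. In healthy human marrow, the usual peak input misclassifies broad types more often, with either this regression or Seurat bridge integration.

**Is the reason settled?**
No. Pooling probably reduces noise, but peaks could need further tuning or a larger bridge.

**What should they do?**
Count fragments per gene, conventionally including 2 kb upstream, with identical definitions and normalization at both centres. Score the first batch's RNA against the atlas, learn those scores from its gene activity, and apply that model to the second batch.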